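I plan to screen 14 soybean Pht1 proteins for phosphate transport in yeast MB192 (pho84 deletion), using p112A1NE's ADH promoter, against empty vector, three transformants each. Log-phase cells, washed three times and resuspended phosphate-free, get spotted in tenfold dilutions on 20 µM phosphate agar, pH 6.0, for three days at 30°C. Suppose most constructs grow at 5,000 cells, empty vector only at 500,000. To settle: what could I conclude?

I could conclude that the constructs giving this result complement the pho84 growth defect, which is good evidence that those soybean Pht1 proteins transport phosphate in yeast.

Growth from 5,000 cells against 500,000 is a difference of two dilution steps, or roughly a hundredfold in the inoculum needed for visible growth. At 20 µM phosphate, a strain lacking its main high-affinity transporter is limited by uptake, so supplying a working transporter should give this pattern. Washing removes carried-over medium, and agreement among three transformants makes a chance suppressor mutation unlikely.

Could expressing a foreign gene improve growth for some reason unrelated to phosphate? It would have to give a large advantage, across most of the constructs, on plates where phosphate is what limits growth. Constitutive expression of a foreign membrane protein is usually neutral or a burden to yeast, which would shrink the difference. The control also shares the strain, vector backbone and selection marker. A general growth effect is therefore not a credible explanation for a rescue this large by members of a known phosphate transporter family.

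I would record each positive protein as restoring growth of MB192 on 20 µM phosphate at pH 6.0, with the lowest inoculum that grew. The few that resemble empty vector would be scored as not complementing under these conditions, since a real transporter can be poorly expressed or targeted in yeast.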